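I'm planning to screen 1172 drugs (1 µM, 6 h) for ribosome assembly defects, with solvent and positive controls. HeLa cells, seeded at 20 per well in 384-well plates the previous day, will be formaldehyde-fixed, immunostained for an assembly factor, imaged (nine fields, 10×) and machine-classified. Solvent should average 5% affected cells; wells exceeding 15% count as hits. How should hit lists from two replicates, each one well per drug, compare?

Expect poor agreement, with strong actives repeating but many other hits appearing only once. Twenty cells seeded the previous day leave roughly 20 to 40 to score, however many fields you image. Could sampling noise alone cross your threshold? With 30 cells, five affected cells make a hit, which happens in about 1.6% of inactive wells at a 5% background. That gives roughly 20 chance hits per replicate, almost none shared, before adding handling or classification errors. Real effects near 15% will also be missed about half the time. Seed around 1,000 cells per well and set a minimum of a few hundred scored cells, which makes counting noise small.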